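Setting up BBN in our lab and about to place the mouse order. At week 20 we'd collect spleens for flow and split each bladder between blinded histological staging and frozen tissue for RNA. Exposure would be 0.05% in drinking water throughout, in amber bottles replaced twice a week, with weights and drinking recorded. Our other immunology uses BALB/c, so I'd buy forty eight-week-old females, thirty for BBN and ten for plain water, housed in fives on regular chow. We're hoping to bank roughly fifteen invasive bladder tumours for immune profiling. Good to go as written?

Fifteen invasive tumours from thirty exposed mice requires half of them to have invasion by week 20. The 0.05% dose is conventional, but that sort of yield and timing is what I would associate with males of a susceptible strain, commonly C57BL/6. This order differs in both sex and background.

If fifteen bladders did come back thickened and rich in immune transcripts, inflammation and hyperplasia could account for that without invasion. Blinded staging covers this, although the frozen half may not perfectly match the stained half. I would broadly trust a positive histological result.

If only a few were invasive, what would explain it? Degraded BBN is unlikely with amber bottles changed twice weekly, and poor intake would appear in the drinking records. The explanation left standing is that these mice had not progressed far enough. Females generally develop BBN tumours later than males, partly because androgen signalling promotes the process. Susceptibility also varies by strain, and I have no basis for assuming that BALB/c would make up the delay. The cohort could be dosed perfectly and still yield mostly hyperplasia, dysplasia or non-invasive lesions. With one terminal collection, the shortfall would emerge only after five months, with every animal used.

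Longer exposure might rescue the yield in females, but I could not confidently name the endpoint, and buying more is wasteful if incidence is low. BALB/c males would address sex while leaving the strain uncertainty. Matching the lab's other immunology has value, since immune responses differ between backgrounds, but the stated purpose is a bank of invasive tumours, and nothing described requires BALB/c or females. Switching does mean that the profiles will describe males, and fifteen remains a reasonable target without being guaranteed.

I would change the order to forty eight-week-old C57BL/6 males, keeping thirty on BBN, ten on water and the week 20 collection. Because fight wounds could distort the spleen profiles, request established groups of five and keep those cagemates together.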